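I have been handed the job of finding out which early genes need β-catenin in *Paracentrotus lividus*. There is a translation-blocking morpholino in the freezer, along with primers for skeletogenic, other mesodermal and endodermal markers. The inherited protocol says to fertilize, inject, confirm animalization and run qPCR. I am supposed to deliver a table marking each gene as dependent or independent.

A morpholino readout still reflects whatever protein was made before the block. Here, a mere 20 minutes or so of translation after fertilization puts skeletogenic transcripts within twofold of controls, so I could mislabel dependent genes. Animalization would not warn me, because late blocks cause it too.

I will therefore inject first and fertilize second, running the old order and untreated siblings alongside. Anything lost only with the new order goes down as dependent, with brief production sufficient. Evidence for the exact timing is thin, so I will rely on that comparison.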